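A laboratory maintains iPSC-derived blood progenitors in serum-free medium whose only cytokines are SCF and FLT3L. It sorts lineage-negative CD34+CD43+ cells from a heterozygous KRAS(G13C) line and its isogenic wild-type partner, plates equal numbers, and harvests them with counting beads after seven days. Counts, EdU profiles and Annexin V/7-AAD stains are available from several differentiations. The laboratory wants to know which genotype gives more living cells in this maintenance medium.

A direct comparison answers the question. For each well, multiply viable events by beads added and divide by bead events. Divide the mutant count by the wild-type count within each differentiation, then report the ratios and their spread. Values consistently above one mean that the mutant yields more. Use the EdU and death measurements, with dying cells retained, to explain any difference.

Such a comparison can mislead when a cocktail containing IL-3 is used to judge whether this mutation favors growth. Mutants that cycle and survive better in SCF plus FLT3L can yield fewer cells than wild type once IL-3 is present, even while their survivors express more BCL-xL. Here the medium contains no IL-3, and the question concerns that medium alone. Additional cytokine conditions are unnecessary, and the counts can be read at face value.

Evidence for a mutant advantage is limited and varies among laboratories, so check that your differentiations agree on its direction. State the result together with the medium used.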